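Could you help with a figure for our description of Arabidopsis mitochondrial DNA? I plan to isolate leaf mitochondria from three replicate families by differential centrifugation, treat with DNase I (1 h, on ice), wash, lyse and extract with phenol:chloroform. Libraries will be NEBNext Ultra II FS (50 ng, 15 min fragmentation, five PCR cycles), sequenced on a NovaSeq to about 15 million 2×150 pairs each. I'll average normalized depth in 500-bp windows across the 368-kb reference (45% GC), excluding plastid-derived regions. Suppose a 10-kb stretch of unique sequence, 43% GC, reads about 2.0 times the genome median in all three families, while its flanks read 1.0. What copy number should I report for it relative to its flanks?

Read depth is proportional to how much of a sequence went into the library, multiplied by how efficiently that sequence was fragmented, amplified and read. Your 15 million pairs give about 4.5 Gb, so even if only a tenth were mitochondrial, you would have roughly 1,000-fold coverage and negligible counting noise across twenty consecutive windows.

Could the stretch simply be recovered more efficiently? Agreement among families would not rule that out, since they share a protocol. However, library bias mainly follows base composition and becomes large at GC extremes, whereas your stretch is 43% GC against a genome average of 45%. To double its representation in five PCR cycles, it would need to outgrow ordinary fragments by about 15% in every cycle, which is implausible for such similar DNA. Fragmentation preferences act over a few bases and average out across 10 kb. These effects can make individual windows wobble, but they will not produce a sustained twofold plateau. Because the sequence is unique and plastid-derived regions are excluded, the depth can be read directly as abundance.

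Report a copy number of about two relative to the flanks, consistent across all three families. In the figure, plot each family's normalized depth with the median marked at 1.0 and the stretch shaded. Describe the value as relative copy number averaged over the leaf mitochondrial DNA population.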